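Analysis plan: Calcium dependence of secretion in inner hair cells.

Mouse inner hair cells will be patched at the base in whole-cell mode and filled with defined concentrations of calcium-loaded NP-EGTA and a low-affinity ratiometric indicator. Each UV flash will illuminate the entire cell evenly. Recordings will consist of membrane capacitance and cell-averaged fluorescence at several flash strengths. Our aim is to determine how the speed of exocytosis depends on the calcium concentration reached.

Whole-cell loading is standard, although it can slow and skew the travel of locally released calcium, probably because the pipette keeps supplying fresh chelator. Measurements of that travel therefore call for ester-loaded, unpatched cells.

Here, calcium rises everywhere at once and its level is measured directly, so there is no travelling signal to distort. Capacitance recording also requires electrical access. We will therefore retain whole-cell loading, fit an exponential to the fast capacitance rise after each flash, and plot its rate constant against the calibrated postflash calcium concentration.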